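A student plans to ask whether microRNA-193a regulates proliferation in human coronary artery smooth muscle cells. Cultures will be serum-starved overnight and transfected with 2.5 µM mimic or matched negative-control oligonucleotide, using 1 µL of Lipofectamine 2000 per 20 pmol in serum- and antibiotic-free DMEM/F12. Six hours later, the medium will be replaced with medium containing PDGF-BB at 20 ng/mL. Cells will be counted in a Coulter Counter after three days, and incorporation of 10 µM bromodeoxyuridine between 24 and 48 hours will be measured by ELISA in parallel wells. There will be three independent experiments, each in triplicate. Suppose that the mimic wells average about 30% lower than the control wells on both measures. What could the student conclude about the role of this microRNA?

I want to work out the actual dose first. The ratio of 1 µL of Lipofectamine 2000 per 20 pmol comes from protocols for robust cell lines receiving tens of nanomolar RNA, where it means a few microlitres of lipid per millilitre. At 2.5 µM, each millilitre contains 2,500 pmol and so needs 125 µL of reagent. That is roughly 25 to 60 times the usual amount, applied for six hours to primary cells that are already serum-starved. I would expect extensive membrane damage, detachment and death.

Does the matched control rescue the comparison? It receives the same lipid, so shared toxicity would not itself create a 30% gap. But I would be comparing injured survivors, and a modest sequence-dependent difference in survival could easily produce that gap. Cell counts and bromodeoxyuridine ELISA both fall when fewer cells remain, so their agreement cannot separate death from slower division.

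I also doubt that this much mimic represents the natural microRNA. It could compete with endogenous microRNAs for Argonaute and repress unintended targets through its seed, which the control sequence would not reproduce.

The student could conclude only that the mimic lowered cell yield and total DNA synthesis under probably severe toxicity, which does not establish a role in proliferation. I would check whether 2.5 µM was meant to be the stock concentration, then repeat at about 5 to 50 nM with correspondingly less lipid. I would include untreated and lipid-only wells, measure early cell death and the fraction of living cells incorporating bromodeoxyuridine, and test an inhibitor to address the endogenous role.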